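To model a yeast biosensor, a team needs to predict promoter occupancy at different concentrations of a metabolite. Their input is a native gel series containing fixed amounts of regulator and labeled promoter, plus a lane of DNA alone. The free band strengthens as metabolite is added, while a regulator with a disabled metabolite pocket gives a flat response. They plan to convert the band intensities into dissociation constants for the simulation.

Probe divides into free DNA F, soluble complex C, and a remainder A that is smeared, trapped in wells or lost. Relative to the DNA-only lane, F + C + A = 1, so ΔF = −ΔC − ΔA.

Treating 1 − F as occupancy assumes A = 0. A metabolite that prevents precipitation lowers A, giving the model a false affinity switch. Disabling the pocket blocks this just as it blocks release.

Therefore, track C and A separately, and take Kd from solution titrations cleared of precipitate. Make Kd metabolite-dependent only if its change exceeds replicate error and a nonbinding analogue's effect.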